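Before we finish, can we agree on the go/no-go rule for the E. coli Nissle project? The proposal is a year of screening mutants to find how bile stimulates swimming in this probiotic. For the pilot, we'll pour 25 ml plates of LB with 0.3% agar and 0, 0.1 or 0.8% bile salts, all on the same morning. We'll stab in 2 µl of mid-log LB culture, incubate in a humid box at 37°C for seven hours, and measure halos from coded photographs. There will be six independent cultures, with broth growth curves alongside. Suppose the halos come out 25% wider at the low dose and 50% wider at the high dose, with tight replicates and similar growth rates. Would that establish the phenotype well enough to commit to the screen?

Plates of equal volume poured together and kept humid make uneven drying unlikely, while coded photographs and six independent cultures deal with scoring bias and chance. Faster growth can widen a halo, but similar broth growth rates would largely remove that explanation. The wider halos would be believable.

Reading them as stimulated swimming takes another step. Soft agar works well for comparing strains in the same medium, where every strain meets the same pores, surface and nutrients. Here the medium itself changes, and the additive is a detergent. Assuming a typical molecular mass near 420, 0.8% bile salts is about 19 mM, enough to form micelles in many mixtures, and even 0.1% can lower surface tension. Bile could therefore alter the gel or help cells spread over its surface or along the plastic. Such an effect could rise with dose, replicate tightly and leave broth growth untouched, exactly as in the proposed result.

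Halo expansion also depends on chemotaxis along gradients the cells create, so altered sensing or nutrient use could widen it without faster swimming. That might still merit study, but a physical effect could leave a year's screen recovering mostly general flagellar and bile tolerance genes. A real response is plausible in a gut organism, and these plates cannot distinguish it from the alternatives.

The halo result alone should therefore not trigger the screen, and confidence in that judgement is high. Add a few days of video tracking in liquid, using cells grown at each bile concentration and measuring speed, motile fraction and tumbling frequency. The rule should be to go if the wider halos are accompanied by a reproducible change in swimming that would favour spreading, and otherwise to hold the screen.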